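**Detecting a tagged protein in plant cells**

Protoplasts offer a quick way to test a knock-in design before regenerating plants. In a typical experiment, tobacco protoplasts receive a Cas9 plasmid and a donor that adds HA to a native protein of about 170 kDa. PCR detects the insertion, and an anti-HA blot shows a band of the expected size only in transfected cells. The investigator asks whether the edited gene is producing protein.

The answer depends first on whether the vector also puts HA on Cas9. Such a nuclease runs near 168 kDa, and untransfected cells cannot reveal it. If it does, transfect a parallel sample without donor, confirm that Cas9 is detectable, and compare entire lanes on a well-resolved gel. Only bands absent from both controls support expression. Overlapping bands require a different tag or a target-specific antibody. Inspect lower bands too: sparse evidence from malaria parasites suggests a Cas9 fragment near 95 kDa, and the donor-free lane tests for fragments in plants.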